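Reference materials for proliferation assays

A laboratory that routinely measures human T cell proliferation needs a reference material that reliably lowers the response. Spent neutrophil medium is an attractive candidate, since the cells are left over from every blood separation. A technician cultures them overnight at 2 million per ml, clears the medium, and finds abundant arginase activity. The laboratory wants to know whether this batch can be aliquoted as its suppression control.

The usual approach is to accept a batch on enzyme activity, but this measures capacity under optimized conditions, not arginine already consumed. Neutrophils release a small T cell stimulant within minutes, whereas arginase needs about 48 to 72 hours of conditioning to dominate. The overnight batch may therefore increase proliferation. Harvest at 30 minutes and 24, 48 and 72 hours, test each on activated T cells against unconditioned medium, and bank one that suppresses, probably the last. Testing matters because these timings come from one laboratory using dialyzed serum and 150 µM arginine.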